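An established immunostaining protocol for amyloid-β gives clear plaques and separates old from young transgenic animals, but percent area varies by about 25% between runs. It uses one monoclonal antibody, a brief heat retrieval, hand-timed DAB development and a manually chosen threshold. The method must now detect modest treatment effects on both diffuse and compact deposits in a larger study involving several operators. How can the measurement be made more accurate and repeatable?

The biggest gains will probably come from standardizing DAB development and thresholding, and adding formic acid retrieval, since brief heating can leave epitopes buried in aggregated amyloid-β. First, reanalyze existing slides with one threshold rule. Variation that disappears came from the analysis, and the remainder mostly reflects staining and sampling.

1. Pilot 70 to 88% formic acid for 3, 5 and 10 minutes on adjacent sections, using adhesive slides. Choose a time where diffuse staining plateaus, then retitrate the antibody.
2. Fix fixation time, section thickness and reagent lots. Use an autostainer, or develop whole racks together for a fixed time and temperature.
3. Scan with constant settings, and apply one locked QuPath classifier trained across several runs. Analyze five or six evenly spaced sections per region, blinded.
4. Score diffuse and compact deposits separately, checking compact cores with thioflavin S on adjacent sections.
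5. Balance groups across runs and operators, and include run in the model, with animal as the unit.
6. Include reference transgenic and wild-type sections in every run.
7. Check adjacent sections from a subset of each group with a second antibody to a well-separated epitope, since some monoclonals also detect APP or miss truncated amyloid-β. A treatment that changes how deposits pack might also hide an epitope, so a drop seen with only one antibody may not be clearance.

Before starting, have each operator stain adjacent sections on three days, aiming for a coefficient of variation near 10%. If DAB stays variable, switch to immunofluorescence, and freeze the opposite hemisphere for ELISA confirmation.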